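Seeing malaria parasites tolerate more fosmidomycin in whole plasma than in lipid-depleted plasma, you might think that the drug blocks their isoprenoid synthesis poorly. Actually, they get around the block by scavenging a substitute lipid from the plasma.

You might also dismiss phosphorylation when a catalytically dead kinase still makes two proteins associate in yeast. Yet it can matter, with the dead kinase probably clamping the pair together. Both readings overlook another way to reach the result.

**Exercise**

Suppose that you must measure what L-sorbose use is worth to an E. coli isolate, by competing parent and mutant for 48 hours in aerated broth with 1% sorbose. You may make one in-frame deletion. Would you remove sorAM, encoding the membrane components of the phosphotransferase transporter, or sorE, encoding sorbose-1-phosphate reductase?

**Solution**

Either choice interrupts a single step and judges it by final numbers, so ask which step has a detour. A bypassed step looks dispensable however much it normally carries.

SorAM matches the parasite's synthesis and the kinase's catalysis. Other phosphotransferase systems, with overlapping specificities, probably provide the equivalent of scavenging or clamping. A transporter mutant could thus keep feeding and hide most or all of the sugar's value.

Choose sorE. Analogy cannot tell you that the reductase lacks a substitute, but its deletion is known to abolish sorbose growth where deleting sorAM does not. The evidence is narrow, so verify your mutant on sorbose alone for 72 hours. Also expect a complication that the parallels don't predict: sorbose can inhibit this mutant, inflating the parent's lead. Grow it separately in broth with and without sorbose, and if it suffers, seek a concentration that leaves it unharmed while still benefiting the parent.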